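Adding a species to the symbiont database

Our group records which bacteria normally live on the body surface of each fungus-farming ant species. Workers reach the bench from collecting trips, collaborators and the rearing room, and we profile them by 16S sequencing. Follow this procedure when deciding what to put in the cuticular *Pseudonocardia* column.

1. Choose workers preserved at several wild nests, because rearing can add Actinobacteria, even *Pseudonocardia*. Stable carriage in captive *Acromyrmex* does not vouch for other ants.
2. Extract propleural plates apart from guts, because some lineages carry almost indistinguishable strains internally.
3. Record presence when those plates are consistently positive against blanks. Record absence when adequate sampling finds them negative, whatever reared workers carry, because the column describes wild ants.
4. Mark species known only from reared or intact workers as unknown, because even abundant reads cannot establish natural surface carriage.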